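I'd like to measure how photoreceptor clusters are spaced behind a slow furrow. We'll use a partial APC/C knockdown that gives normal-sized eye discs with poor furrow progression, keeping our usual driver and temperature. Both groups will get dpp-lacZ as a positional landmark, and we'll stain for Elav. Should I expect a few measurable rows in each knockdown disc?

With a cell-cycle target, most people would fear too little tissue, but your knockdown leaves disc size normal. The catch is that you're predicting a labelled animal from an unlabelled one, and labels can interact with an existing defect. A tagged fragment that traces yeast prion aggregates, for instance, can abolish a mutation's effect on their size.

Your landmark could also change the phenotype, in this case for the worse, leaving you no rows to measure. For reasons still unclear, dpp-lacZ can make this progression defect look like failed initiation while controls develop normally.

Measure spacing in reporter-free discs, with the furrow's own indentation as your landmark and phospho-Mad for any signalling readout. If you still want lacZ, first score control and knockdown siblings with and without it. Keep it only if furrow frequency and the Elav-positive fraction of the eye field are unaffected.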